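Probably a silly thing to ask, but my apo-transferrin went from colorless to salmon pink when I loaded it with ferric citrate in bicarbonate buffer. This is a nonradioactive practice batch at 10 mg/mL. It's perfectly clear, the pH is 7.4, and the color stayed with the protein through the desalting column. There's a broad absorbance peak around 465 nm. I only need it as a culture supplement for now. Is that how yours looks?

Yes, that's exactly how iron-loaded transferrin should look. The salmon pink color and broad peak near 465 nm come from ferric iron bound at the protein's two specific sites, with carbonate helping to hold it there. A clear solution whose color stays with the protein through desalting means the loading worked.

To get it ready for your cells:

1. Measure the concentration again, since desalting will have diluted it. Iron-loaded transferrin has an A280 of about 1.4 at 1 mg/mL in a 1 cm path, so read a diluted sample.

2. If you'd like a number for saturation, divide A465 by A280, correcting for any dilution. About 0.045 indicates essentially full loading. Somewhat less is still fine for a supplement.

3. Sterilize it through a 0.22 µm low-protein-binding filter, such as PES or PVDF.

4. Keep a working aliquot at 4 °C for a couple of weeks and freeze the rest in small portions at -20 °C. Avoid EDTA and acidic buffers, which encourage iron release.

5. Use it at 5 to 10 µg/mL in serum-free or reduced-serum medium, unless your recipe specifies otherwise. That's roughly a 1:1,000 dilution of your stock.

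Save the spectrum and note which column fractions were pink, as both will be handy references if you make a radioactive batch later.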